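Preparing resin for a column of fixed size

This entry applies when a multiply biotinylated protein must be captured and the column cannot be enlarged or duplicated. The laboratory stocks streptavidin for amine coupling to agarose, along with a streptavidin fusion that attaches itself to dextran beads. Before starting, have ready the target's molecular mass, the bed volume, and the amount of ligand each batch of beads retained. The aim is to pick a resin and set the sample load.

The customary choice is the oriented fusion, because more of its sites work, but this ignores how few molecules the beads may hold. Ordinary amine coupling can bind about twice as much per millilitre.

1. Express both densities as nmol of tetramer per ml of settled resin, using the whole fusion's mass. Milligrams make the heavier ligand look more plentiful.
2. Assign 1.0 bulky target per coupled tetramer and 1.5 per anchored tetramer. These starting values allow for obstructed pockets and inactive sites.
3. Multiply density by that number and choose the larger product. This step decides the matter, because a threefold shortage of ligand outweighs a 1.5-fold advantage per molecule.
4. Multiply by target kDa ÷ 1,000 and by bed volume to obtain milligrams. Halve this for a fusion resin run half saturated, unless its density already reflects that.
5. Load 80% of the result, so that there is a margin.
6. Verify with an overloaded column after 30 minutes of contact, taking input minus flow-through and washes, and assay the eluate. The starting values rest on limited evidence, and other supports or lighter coupling could change the winner.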